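Treating different things identically can rig a contest, because the chosen conditions may lie nearer to one contestant's ideal.

Take APE1, an enzyme that cuts damaged DNA. In its customary buffer, it cuts ordinary missing-base sites but barely touches those bearing a peptide. Lower the magnesium and pH and, for unknown reasons, the supposedly resistant sites slowly give way.

Or take programs that assemble RNA sequencing reads into transcripts. Lightly cleaned reads suit Trinity, while SOAPdenovo-Trans recovers far fewer genes than it would after stricter cleaning, probably because leftover errors trouble it more. In each case, a default makes something look less capable than it is.

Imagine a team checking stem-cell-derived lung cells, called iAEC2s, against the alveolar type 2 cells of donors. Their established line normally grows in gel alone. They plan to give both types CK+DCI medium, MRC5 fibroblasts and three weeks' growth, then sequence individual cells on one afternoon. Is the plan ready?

Here too, a default borrowed from one contestant threatens to shortchange the other. The fibroblasts and timetable are the customary buffer, and the iAEC2s are the program given unsuitable reads. Donor cells need that support, but within a week it lowers SFTPC, a defining surfactant gene, in iAEC2s and shifts some into a transitional state marked by KRT17. The team would underestimate its model.

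The plan needs two changes. Grow the iAEC2s without fibroblasts, leaving the donor cells theirs. Then, because iAEC2s fill their cultures about three times sooner, start donor cells roughly 21 days before cell capture and iAEC2s roughly 7, using a growth pilot to make both similarly crowded on the day.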